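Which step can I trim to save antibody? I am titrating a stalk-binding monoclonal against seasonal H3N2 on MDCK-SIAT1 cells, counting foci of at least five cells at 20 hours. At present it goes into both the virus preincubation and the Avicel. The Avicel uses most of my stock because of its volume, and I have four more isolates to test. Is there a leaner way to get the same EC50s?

Trim the preincubation and keep the Avicel fully dosed. Although stalk antibodies block fusion, they can also stop an already infected cell from growing into a countable focus. Dosing just the overlay can therefore preserve your EC50, whereas leaving it plain may inflate the value severalfold to well over tenfold. This is not established for every monoclonal or subtype, so try one isolate with antibody at both stages, overlay alone and inoculum alone, three replicates each. Switch if overlay alone matches both stages within your usual error.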